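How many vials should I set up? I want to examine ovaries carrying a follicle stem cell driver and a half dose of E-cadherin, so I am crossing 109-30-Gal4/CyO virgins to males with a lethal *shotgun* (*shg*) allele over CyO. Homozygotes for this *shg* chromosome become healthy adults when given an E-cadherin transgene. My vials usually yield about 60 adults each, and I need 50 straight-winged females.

Your wing classes arise because each parent passes on either CyO or its other second chromosome with equal probability. A quarter of the zygotes receive two balancers and die, half receive one and grow up curly, and a quarter receive none. If that last class is healthy, it makes up one third of the adults.

The prediction breaks down when a driver's insertion disrupts the same gene that is mutated on the opposite chromosome. Your driver sits in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so that particular pairing gives essentially no straight-winged adults.

Your partner chromosome, however, is mutant for *shg*. Since E-cadherin alone rescues its homozygotes, it is not hiding a lethal *sick* allele either. Each chromosome supplies what the other lacks, and you can plan in the ordinary way.

1. Calculate the straight-winged fraction as f = v/(2 + v), where v is viability relative to curly siblings. Taking v = 1 gives one third.
2. Calculate the vials as 2N/(Af), where N is the number of females wanted and A is the number of adults per vial. The factor of two allows for males. Here, 100 divided by 20 gives five vials.
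3. Set up six or seven, because five meets your target only on average.
4. Remove the parents before their offspring emerge, and collect the straight-winged daughters. Expect about ten per vial.
5. Cross the driver stock to a matched wild-type strain in parallel, and use its straight-winged daughters as controls. Both groups will then carry one copy of the insertion in *sick*, so any effect of that copy will not be mistaken for an effect of E-cadherin dose.

You can start the cross as soon as you have virgins.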